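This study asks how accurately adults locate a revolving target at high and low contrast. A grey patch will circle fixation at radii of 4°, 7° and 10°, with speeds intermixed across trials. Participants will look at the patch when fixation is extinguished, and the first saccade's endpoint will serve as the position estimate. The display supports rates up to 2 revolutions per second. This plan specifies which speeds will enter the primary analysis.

Eligible speeds will be determined by saccade gain, defined as amplitude divided by radius. The attentional tracking limit is unsuitable because saccades land substantially inside the orbit at much lower rates. This undershoot will not be interpreted as perceived position.

We will require a predicted gain of at least g = 0.85. The starting ceiling on linear speed is v_max = −100 ln[(g − 0.39)/0.56], or about 20°/s. Applying f_max = v_max/(2πR) gives approximately 0.80, 0.45 and 0.32 rev/s for the three radii. Comparisons at matched rates will use 0.32 rev/s or less.

Because the constants and the linear-speed scaling rest on limited evidence, a pilot will include stationary patches and speeds bracketing each ceiling at both contrasts. The patch will be blanked at saccade onset to limit adaptation. No acceptance window will be placed around the orbit, since it would conceal short saccades. We will refit gain against linear speed with observer random effects, test whether radius adds anything, and revise the ceilings accordingly. Direction and amplitude will then be analysed separately.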